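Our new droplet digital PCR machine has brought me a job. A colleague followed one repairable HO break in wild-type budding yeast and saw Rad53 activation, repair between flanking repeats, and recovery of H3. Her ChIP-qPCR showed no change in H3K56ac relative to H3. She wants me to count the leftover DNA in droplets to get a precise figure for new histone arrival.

Better counting cannot recover an acetyl group lost before crosslinking. Sirtuins seem to clear this mark soon after it arrives, despite Rad53 activation. I'll request fresh cultures with and without 25 mM nicotinamide to inhibit them, present from induction onward. We'll fix frequently as repair product forms, since even the protected signal fades. From droplet concentrations I'll calculate (H3K56ac/input)/(H3/input) against time zero, separately for the break and an uncut locus. The explanation is only inferred, but a transient rise confined to the treated break would support it.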